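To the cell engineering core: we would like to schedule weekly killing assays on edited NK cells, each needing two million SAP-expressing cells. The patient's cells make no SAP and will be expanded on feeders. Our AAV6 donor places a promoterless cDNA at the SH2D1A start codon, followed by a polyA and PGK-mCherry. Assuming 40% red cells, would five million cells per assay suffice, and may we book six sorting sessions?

Leftover native protein often confuses these experiments, but your patient's cells have none.

Our concern is that the arithmetic treats evidence of a part as evidence of the working whole. When the signal needs fewer things to go right than the outcome does, yields look better than they are. In neurons, two fusion proteins can still give an association signal at terminals after their third partner is cut and transmitter release has stopped.

Your mCherry needs only its own promoter, whereas SAP depends on the native one. Five million cells might therefore contain far fewer than two million useful ones, and all six sessions could be wasted.

In T cells, an EFS-driven reporter just downstream of this cDNA can leave essentially no SAP despite a polyA, perhaps by interfering with the native promoter. Joining cDNA and reporter through P2A, with no internal promoter, gives normal expression there. That evidence is thin, and for NK cells and PGK we have only a suspicion.

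Before booking, pilot your donor beside a P2A version lacking the cDNA's stop codon. Stain for SAP with healthy, unedited and donor-only controls. A usable donor should give healthy intensity and similar red and SAP-positive fractions. Then divide two million by the measured SAP-positive fraction, and add your sorting losses.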